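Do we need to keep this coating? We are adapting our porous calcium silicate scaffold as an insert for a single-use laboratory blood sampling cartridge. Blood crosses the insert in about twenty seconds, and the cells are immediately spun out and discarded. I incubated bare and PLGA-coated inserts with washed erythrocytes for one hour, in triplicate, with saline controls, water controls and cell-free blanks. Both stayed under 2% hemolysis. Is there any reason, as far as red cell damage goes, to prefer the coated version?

Your data give no such reason, and one hour was long enough to ask the question.

Calcium silicate is reactive, which would matter if you were implanting it. Over many hours it keeps altering the surrounding fluid, and bare and coated pieces that tie at first may be far apart after a day. Choosing an implant would therefore call for an additional 24-hour incubation with separate controls.

In your cartridge, though, the cells meet the ceramic for twenty seconds and are then removed. They do not even remain in the fluid that touched it. Damage that needs hours of exposure has no chance to develop, and your assay already lasted 180 times as long as the real contact.

Go ahead with the ordinary calculation, dividing the blank-corrected sample signal above saline by the water signal above saline and multiplying by 100. Record that neither insert was hemolytic at one hour, and that the conclusion covers this brief use. You can decide on the coating by other criteria, such as cost and whether the insert alters your analytes.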